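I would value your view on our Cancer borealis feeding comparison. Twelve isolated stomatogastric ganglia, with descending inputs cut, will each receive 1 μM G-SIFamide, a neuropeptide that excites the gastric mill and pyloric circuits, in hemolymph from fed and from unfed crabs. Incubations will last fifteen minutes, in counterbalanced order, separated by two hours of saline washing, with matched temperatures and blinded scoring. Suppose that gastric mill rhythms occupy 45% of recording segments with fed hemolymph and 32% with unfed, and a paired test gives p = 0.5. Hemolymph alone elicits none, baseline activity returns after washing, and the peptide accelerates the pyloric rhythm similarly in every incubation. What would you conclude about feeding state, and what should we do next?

My first inclination is to call this underpowered and ask for more crabs, but I want to see what the numbers imply. With twelve pairs, p = 0.5 corresponds to a t of about 0.7, assuming a t test. A 13-point difference then has a standard error near 19 and a confidence interval from roughly minus 28 to plus 54. I certainly can't conclude that feeding does nothing.

The paired differences must also have a standard deviation around 65 points, which is enormous for a ganglion compared with itself. Stable differences between animals should cancel. Many preparations must be swinging strongly, some towards fed and some towards unfed.

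What would do that? Temperature is matched and scoring is blind. General deterioration or peptide breakdown fits poorly with the consistent pyloric acceleration, and lingering peptide fits poorly with the recovered baseline.

Yet the pairing assumes that the gastric mill circuit answers a second exposure as it would a first, and nothing here measures that. With descending inputs cut, this circuit is normally silent, so it would look recovered whether its responsiveness had changed or not. The pyloric response reports on a largely different set of neurons. If the first incubation lastingly sensitized or desensitized a circuit near threshold, rhythms would appear mostly in one period, whichever hemolymph came then. Counterbalancing would protect the mean while producing just these large differences of opposite sign.

The rival is that rhythms switch on almost at random, in all-or-none fashion, which could give similar scatter. I lean modestly towards exposure history, and the existing recordings can separate the two, because random switching shouldn't follow order.

I would report the feeding effect as unresolved and, before adding any crabs, split the results by order, comparing fed with unfed in first incubations alone. Six against six will give only a rough estimate, but one free of carryover. Unless that split convincingly shows first and second responses to be alike, the follow-up should give each ganglion a single peptide exposure in randomly assigned hemolymph.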